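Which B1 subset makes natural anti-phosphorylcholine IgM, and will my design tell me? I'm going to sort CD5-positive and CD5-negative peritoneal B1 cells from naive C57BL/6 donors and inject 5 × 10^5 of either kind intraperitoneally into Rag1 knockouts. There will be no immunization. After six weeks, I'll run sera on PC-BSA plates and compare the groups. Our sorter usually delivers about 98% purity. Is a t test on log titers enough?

That test tells you whether the two injections lead to different titers. To name the subset responsible, you also need to know what is living in the mice at week six. Even after a clean sort, Rag1 knockouts given B1a cells can wind up holding both B1a and B1b cells. Reports from different groups conflict, so find out whether it happens in your unimmunized animals.

Save the post-sort flow data as your baseline. When you take the final serum, rinse each peritoneal cavity with two 2 ml volumes of PBS, pool them and count viable cells. Select the CD19-positive, IgM-high, IgD-low or negative, CD43-positive, CD23-negative population. Divide it into B1a and B1b by CD5, with an isotype control defining the cutoff.

Then work out both numbers for every animal:

Cells in a subset = viable cells in the lavage × that subset's fraction of viable cells.

If the recovered cells resemble the baseline in both groups, go ahead and interpret your t test as a comparison of subsets.

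If the B1a group contains a substantial CD5-negative population, its anti-PC IgM has two possible sources. Expressing titer per B cell will not distinguish them. Nor will regressing titer on the final subset counts, because a CD5 stain says nothing certain about what a cell descended from. Rare B1b contaminants may have overtaken the graft, or B1a cells may have stopped expressing CD5.

In that event, I would first try another transfer with a small, known proportion of CD45.1 B1b cells in a CD45.2 B1a input. A large rise in the marked cells' share would support outgrowth.

If you can't do the flow cytometry, or it shows a mixture, write up the result as anti-PC IgM in recipients of each sorted population and leave the producing subset unassigned.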